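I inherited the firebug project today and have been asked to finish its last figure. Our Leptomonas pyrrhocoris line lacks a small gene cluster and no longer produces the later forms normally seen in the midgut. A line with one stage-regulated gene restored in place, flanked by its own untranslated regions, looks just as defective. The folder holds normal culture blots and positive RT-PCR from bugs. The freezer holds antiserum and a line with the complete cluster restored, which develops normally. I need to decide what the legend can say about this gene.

I must first stain cells taken from bugs for the protein, with the complete-cluster line beside them. Nothing in the folder shows that the single-gene line makes protein in the midgut. Control is mostly post-transcriptional, so good blots from flasks and RNA from bugs could coexist with no protein where it matters. Evidence for that is sparse, but I can check directly.

I'll infect bugs in parallel with wild type, deletion and both restored lines, then dissect during normal expression, including before the lines diverge if possible. Cultured add-back cells will get identical staining and exposure, and deletion cells from bugs will set background. After staging cells by shape, I'll compare brightness, location and positive fraction within stages.

If expression matches the complete-cluster line, my legend can say that the gene is insufficient in this background. If normally positive stages are dark, I'll suspect the construct. If those stages never form, I can't tell whether missing protein caused the stall or resulted from it. Either dark outcome leaves sufficiency open.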